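A cutoff designed around typical successes makes its mistakes among the atypical ones. Because the rejects are never examined, the survivors seem to vindicate it.

Brain imaging software, for example, treats dim parts of a scan as lying outside the brain. Electrical recording equipment worn in the scanner can darken real cortex, which is then omitted from the analysis and looks inactive on the finished map.

DNA from phenolic-rich roots can suffer a similar fate. Extracts made with a soil kit may fail an ultraviolet purity test yet amplify well, because substances that absorb the light need not inhibit the enzyme. In each case, a convenient sign has replaced the property of interest.

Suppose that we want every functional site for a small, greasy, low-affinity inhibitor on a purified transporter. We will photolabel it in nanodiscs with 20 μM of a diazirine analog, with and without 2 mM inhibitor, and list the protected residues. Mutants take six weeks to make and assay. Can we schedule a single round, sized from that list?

The schedule inherits the list's omissions. Protection stands in for binding as brightness does for cortex, so one round could finish with a functional pocket untouched. In a channel, a real site can remain labeled despite a 100-fold excess of parent, possibly through tighter probe binding or shared occupancy. The evidence is slender, and for a transporter this is a suspicion to test.

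Before ordering mutants, titrate the probe from 3 to 100 μM and look for plateaus. Give priority to protected sites labeled at low concentrations. Hold reproducible unprotected ones as unresolved, and include those supported by structures or functional data. Model each pocket, allowing one or two helical turns from the labeled residue. Then reserve a second six weeks, to revisit the remaining candidates if the first mutants retain some inhibition.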